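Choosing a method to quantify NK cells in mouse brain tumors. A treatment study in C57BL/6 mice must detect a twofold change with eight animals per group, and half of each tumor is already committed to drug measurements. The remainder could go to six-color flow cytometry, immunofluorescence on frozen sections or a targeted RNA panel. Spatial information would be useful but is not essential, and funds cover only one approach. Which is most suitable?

Flow cytometry is the best fit, because it samples enough cells to count a rare population and separates NK cells from similar lymphocytes.

Perfuse, halve each tumor consistently, then weigh and digest it fresh. Stain for viability, CD45, CD3, NK1.1, CD49b and CD49a, with Fc block and counting beads. Report CD3−NK1.1+CD49b+CD49a− cells per milligram and as a percentage of CD45+ cells, counting CD49a+ ILC1-like cells separately.

Eight per group gives roughly 80% power for a twofold change if the coefficient of variation stays below about 50%, so check that on a few spare tumors.

NKp46 immunofluorescence is better if the pieces weigh only a few milligrams or must be frozen. RNA is weakest, since it confounds cell number with activation.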